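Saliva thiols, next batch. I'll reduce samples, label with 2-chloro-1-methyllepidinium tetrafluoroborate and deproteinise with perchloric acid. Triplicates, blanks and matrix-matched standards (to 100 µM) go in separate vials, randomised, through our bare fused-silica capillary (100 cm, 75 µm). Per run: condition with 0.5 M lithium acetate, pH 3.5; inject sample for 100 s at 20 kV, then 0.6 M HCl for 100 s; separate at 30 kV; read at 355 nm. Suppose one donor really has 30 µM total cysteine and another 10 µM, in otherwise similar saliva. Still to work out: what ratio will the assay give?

The assay should give about 3:1, with readings near 30 and 10 µM total cysteine.

Reduction releases cysteine from its disulfides, including protein-bound forms, before the protein is removed. Labelling then gives the same derivative in both samples, so absorbance at 355 nm follows concentration. Electrokinetic injection depends on sample conductivity, but the two salivas are similar and receive the same acid treatment, so loading and stacking should be comparable. Both concentrations fall within the range of the matrix-matched standards.

Could the cationic derivative stick to the silica and appear in the next run? To pull the ratio down even to 2.7, the low sample would need to gain about 1 µM. That would require roughly 1% carryover from the top standard, or 3% from the other donor, ahead of every replicate. This is unlikely here. At pH 3.5 most silanols are protonated, and 0.5 M lithium competes strongly for the remaining charged sites, so a small, soluble derivative has little to bind to. Conditioning flushes the capillary before each run, and there is no injection valve or loop to retain sample. Separate vials and random order also make a consistent bias against one donor unlikely, while the blanks would reveal any residue.

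I'll run the batch as planned, convert peak areas using the calibration line and average the triplicates, expecting a threefold difference within ordinary replicate scatter.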